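Knocking down Sec22b is meant to block one delivery route inside immune cells, testing its role in displaying antigens. It can also deplete a separate compartment needed for that display, possibly by misrouting, so the route may receive undue credit.

Similarly, virologists mutate HIV integrase to ask whether its grip on RNA matters for particle maturation. The same mutations stop it binding a host protein, so the defect cannot be assigned to RNA. Each intervention takes away more than its label says.

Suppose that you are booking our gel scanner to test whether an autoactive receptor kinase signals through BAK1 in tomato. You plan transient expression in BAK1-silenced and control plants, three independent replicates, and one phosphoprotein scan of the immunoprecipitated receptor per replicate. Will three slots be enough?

Silencing is your intervention and signalling its target, but the additional casualty may be the receptor itself. In Nicotiana benthamiana, BAK1 silencing lowers SOBIR1 protein, whereas inactivating SOBIR1's kinase raises it. If tomato behaves similarly, every replicate could pass off receptor shortage as failed activation.

Book six slots for these gels, so that each is scanned after Pro-Q Diamond and again after Sypro Ruby. Start from equal total protein, and treat the knockdown as confounded if the receptor's Sypro band weakens. Reserve paired scans also for unsilenced plants co-expressing a neutral control, wild-type BAK1 or dominant-negative BAK1. Match their receptor levels, divide Pro-Q by Sypro intensity, and set the control to 100%.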